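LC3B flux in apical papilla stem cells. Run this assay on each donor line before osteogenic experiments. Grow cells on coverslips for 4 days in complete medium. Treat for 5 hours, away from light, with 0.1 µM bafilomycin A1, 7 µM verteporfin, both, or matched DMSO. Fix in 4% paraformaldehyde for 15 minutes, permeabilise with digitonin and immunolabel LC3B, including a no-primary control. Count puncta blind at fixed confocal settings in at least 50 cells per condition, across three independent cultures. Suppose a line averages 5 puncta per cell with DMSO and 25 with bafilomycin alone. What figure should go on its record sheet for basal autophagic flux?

Bafilomycin prevents lysosomal degradation of LC3B, so the extra puncta that accumulate represent autophagosomes that would otherwise have been cleared. Basal flux is the bafilomycin count minus the DMSO count. Mitochondrial disturbance by bafilomycin could inflate this difference only by triggering substantial new autophagosome formation. Over 5 hours at 0.1 µM, any such contribution should be small beside the direct block of clearance, which readily explains a fivefold rise, so no correction is needed. The verteporfin conditions do not enter this calculation.

Record basal autophagic flux as 25 − 5 = 20 LC3B puncta per cell over 5 hours, an average of 4 puncta per cell per hour.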